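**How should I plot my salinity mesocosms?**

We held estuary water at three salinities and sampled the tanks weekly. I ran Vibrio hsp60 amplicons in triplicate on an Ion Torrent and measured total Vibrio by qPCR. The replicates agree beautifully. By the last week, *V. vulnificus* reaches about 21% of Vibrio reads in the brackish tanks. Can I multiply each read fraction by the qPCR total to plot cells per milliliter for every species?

**Best answer:** Convert to cell fractions first, or you will probably plot about twice as much *V. vulnificus* as that last sample holds. It tends to take more than its share of hsp60 reads, as does *V. cholerae*. Each keeps a copy on both chromosomes, and primer preference may add to that. Your triplicates share these effects, so their agreement cannot expose them.

Prepare one even and a couple of uneven blends of counted cells of your main species. Treat them exactly like tank samples, including extraction, and add both gene copies together when assigning reads. In the even blend, divide each species' read fraction by its cell fraction to get e. For tank read fractions r, compute p_i = (r_i/e_i) / Σ(r_j/e_j). If that recovers the uneven blends, go on to multiply p by your totals.

Don't just divide the curve by two. Other species have their own efficiencies, and the inflation shrinks as strong amplifiers take over.

The twofold figure has a slim basis, and your protocol could shift or even reverse it. Until you have checked, plot read fractions and mark those two species as probably overstated.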